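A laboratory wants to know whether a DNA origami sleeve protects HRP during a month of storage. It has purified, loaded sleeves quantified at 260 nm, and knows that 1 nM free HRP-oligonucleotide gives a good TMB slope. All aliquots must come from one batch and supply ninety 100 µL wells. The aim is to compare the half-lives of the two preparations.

A half-life can be fitted only if the starting rate is measurable and leaves room to fall. Aliquoting for 1 nM sleeves does not ensure this, since DNA absorbance includes unoccupied sleeves and enclosure may affect catalysis.

At pH 5, open tubes with four capture strands may deliver only a fifth of the free rate with oPD, and less with TMB. Conversely, well-filled closed cages can approach ten times free turnover with ABTS at pH 7.5. The disagreement between laboratories is unexplained, so test the batch before dividing it.

Assay sleeves from 0.1 to 40 nM beside free conjugate mixed with non-capturing origami, matching pH, salts, solvent and TMB. Include sleeves without capture strands taken through loading and purification, because leftover free enzyme could otherwise supply the decay curve. Using blank-corrected initial slopes, calculate r = (sleeve slope / sleeve concentration) / (free slope / free concentration).

Aliquot for 1/r nM per well, which requires 9/r pmol plus repeats. Then fit each preparation's decay relative to its own starting rate.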